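In untargeted metabolomics on a sensitive LC-Q-TOF, one zebrafish larva at 120 hours post-fertilization can yield about as many quality-filtered features as ten. Pooling then spends extra animals without raising the count, and breaks the link between each larva's profile and its morphology. That link matters because, among drug-exposed larvae, severely abnormal individuals differ metabolically from the rest, and a pool averages them together.

Results on coverage differ between labs, so check it on your own setup. Why the counts can match is unknown. Ion suppression might cancel the gain from extra material, or filtering might hide real differences in metabolites and precision.

Run about five single larvae and five pools of ten from one clutch at your stage, with blanks, repeat injections and dilutions of each sample type. Compare which features pass, their precision and the metabolites you need. Use the same check for younger embryos, other instruments and targeted assays, where equal coverage is not established.

Pooling remains right for a technical reference, or when you need only a group mean, which several independent pools estimate. If single larvae lose needed metabolites or measure them too noisily, use the smallest adequate pool, grouped by phenotype.

Here is one way to work with single larvae.

1. Expose embryos individually, with same-clutch controls. Score morphology and hatching as well as survival, since a concentration that kills few can leave most unhatched. Freeze 8–12 surviving larvae per condition separately, including normal and abnormal ones.
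2. Freeze-dry each larva, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Inject 20 µL for reversed-phase and 4 µL for HILIC.
3. In each batch, include blanks, aliquots of a pooled reference diluted to one larva equivalent, and a 50–200% reference dilution series.
4. Keep features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and at least 80% detection in both dilution and biological samples.
5. Divide intensities by the batch's reference median, then by the same-clutch control median.
6. Label phenotypes on a principal component plot to see whether severe abnormalities drive the separation.

Before committing to pools, compare them with single larvae. When singles keep the metabolites you need with acceptable variation, analyze one individually scored larva per replicate.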